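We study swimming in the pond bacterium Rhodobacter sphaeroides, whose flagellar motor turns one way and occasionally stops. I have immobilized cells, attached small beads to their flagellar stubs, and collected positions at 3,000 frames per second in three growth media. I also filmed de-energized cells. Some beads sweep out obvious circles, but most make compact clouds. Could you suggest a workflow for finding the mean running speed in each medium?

Most people would pick the obvious circles and unwrap their angles. That risks discarding most working motors and keeping slower ones. Unwrapping the clouds as well would undercount, since jitter across the axis hides turns. Use rotation's spectral signature for both sorting and timing.

Exclude paired beads and tracking jumps. From each remaining track's two-sided power spectrum of x + iy, take F along the running direction and R opposite it. Form sum(F − R)/sum(F + R), beginning at 5% of typical speed, capped at 10 Hz, and ending at 1,500 Hz. Your motors must run well below that upper limit.

Handle stops with a robust piecewise angle fit, saving the longest segment faster than a third of maximum. Its speed is the center of a Gaussian fitted to F − R.

Start with minimum scores of 0.15 per track and 0.2 per segment, and a Gaussian containing at least 80% of the difference area. Raise these until de-energized cells almost never pass, then average within each medium.

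Slower circles are not a given in your system, so check whether circles and accepted clouds differ in spectral speed.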